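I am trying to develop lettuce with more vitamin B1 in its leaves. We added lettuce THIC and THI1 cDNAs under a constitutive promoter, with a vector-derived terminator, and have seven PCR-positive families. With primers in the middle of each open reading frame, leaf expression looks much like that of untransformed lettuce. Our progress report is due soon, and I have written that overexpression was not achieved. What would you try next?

I would change that sentence to: "Total transcripts were near control levels; the transgenes may be active and thiamin substantially elevated, pending measurement." Your primers also detect the resident genes. In Arabidopsis given both genes, free thiamin can climb more than tenfold with little change in either total. The resident copies seem to compensate, both THIC, which has a feedback riboswitch, and THI1, which does not. The evidence is limited to seedlings of that species, so lettuce needs testing.

Hold on to all seven families. For each gene, pair a coding-region primer with one in the transcribed part of the vector terminator, and verify that untransformed lettuce is blank. Use a low but confirmed expressor as the calibrator. To see whether compensation occurs, add an assay for an untranslated region that your constructs lack.

Collect leaves at one time of day and split each sample between RNA extraction and LC–MS/MS. Quantify thiamin and its mono- and pyrophosphate individually. Select on transgene RNA and these values, and base any nutritional claim on total B1, since thiamin can rise while the pyrophosphate falls.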